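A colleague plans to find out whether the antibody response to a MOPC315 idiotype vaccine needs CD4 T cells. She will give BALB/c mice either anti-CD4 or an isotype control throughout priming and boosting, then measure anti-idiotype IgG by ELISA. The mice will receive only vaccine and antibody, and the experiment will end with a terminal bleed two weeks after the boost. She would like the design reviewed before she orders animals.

Confirm by flow cytometry that CD4 T cells are depleted at priming and stay depleted through the boost, using a staining clone that the injected antibody does not block. Then compare titers between the two groups, with preimmune serum as the background. A clear fall under anti-CD4 supports a need for CD4 cells.

A reviewer who knows this myeloma might think of asking for more. Anti-CD4 appears to slow a bone marrow-homing MOPC315 line in vaccinated BALB/c mice. When protection is judged by tumor size, such slowing could cancel the extra growth caused by losing protective cells and make those cells look unnecessary. Challenge experiments should therefore include unvaccinated, tumor-challenged mice given either the depleting antibody or its isotype control.

Her mice, however, never receive tumor cells. The myeloma contributes only the idiotype in the vaccine, and her answer comes from serum IgG, so there is no tumor growth for the antibody to alter. The isotype group and the depletion check suit her question. She should order the mice and run the experiment as designed.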